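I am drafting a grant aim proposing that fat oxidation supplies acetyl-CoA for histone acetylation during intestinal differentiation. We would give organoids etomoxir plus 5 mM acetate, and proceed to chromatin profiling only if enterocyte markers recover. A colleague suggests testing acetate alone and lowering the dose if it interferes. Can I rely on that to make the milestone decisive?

Only partly, as every tolerated dose might be too weak. Without that control, though, you could abandon a correct hypothesis: 5 mM acetate itself suppresses mouse airway differentiation markers, even pH-adjusted. Labs' results vary, so compare acetate with matched vehicle in your organoids, reduce it if markers fall, and then measure acetyl-CoA replenishment.

Separately, block cytosolic acetyl-CoA production, which can reduce airway ciliation. Accept a negative only after confirming depletion and trying ATP citrate lyase knockdown or BMS-303141. Write both approaches into the aim, counting failed rescue only at a harmless, replenishing dose.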